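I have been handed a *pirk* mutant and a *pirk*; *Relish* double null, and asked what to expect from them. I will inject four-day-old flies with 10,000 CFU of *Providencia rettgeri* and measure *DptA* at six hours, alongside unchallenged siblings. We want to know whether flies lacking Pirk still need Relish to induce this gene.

An inhibitor mutant under heavy stimulation makes me pause, since a marker at its limit conceals any surplus. Diptericins can miss Pirk loss here, probably for that reason, while *Attacin D* exposes it. Toll input, varying by stimulus, can also mask Relish-only repressors. The literature is mixed, so anyone measuring surplus should check.

My comparison, though, is between induction and its absence. Even if *DptA* understates signaling in the single mutant, it will still be plainly on. Pirk acts near the receptor, upstream of Relish, so I expect little or no induction in the double. I will keep *DptA* and compare each genotype with its unchallenged siblings.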